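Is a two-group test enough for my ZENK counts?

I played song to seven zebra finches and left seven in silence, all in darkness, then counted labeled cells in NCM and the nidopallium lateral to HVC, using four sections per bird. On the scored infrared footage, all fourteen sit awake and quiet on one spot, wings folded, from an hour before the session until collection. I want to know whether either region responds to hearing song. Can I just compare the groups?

Yes, compare all seven listeners with all seven controls. Average the sections within each bird, run Welch's t-test for each region, correct for the two tests, and report the differences with confidence intervals.

This comparison misleads when playback sets birds hopping, because movement induces ZENK too, including lateral to HVC. You would then need to restrict it to still birds. Your footage shows that both groups already were still, awake and silent throughout the relevant period. There is nobody to exclude, and an increase with playback can be read as hearing-responsive.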